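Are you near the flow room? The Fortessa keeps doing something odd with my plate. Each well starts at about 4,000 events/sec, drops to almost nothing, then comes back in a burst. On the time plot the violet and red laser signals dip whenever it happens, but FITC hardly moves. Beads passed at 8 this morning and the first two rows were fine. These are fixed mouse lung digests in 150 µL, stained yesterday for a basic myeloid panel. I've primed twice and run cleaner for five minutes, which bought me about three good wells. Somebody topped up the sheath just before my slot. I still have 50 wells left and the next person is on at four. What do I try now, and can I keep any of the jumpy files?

I can't come over, but my bet is that lung clumps are repeatedly part-blocking the flow, since cleaning helps briefly. Air or a pressure leak after the sheath refill comes next. Unsteady flow upsets the laser delays, so violet and red dip while FITC, normally on the reference laser, holds.

1. Stop the plate and keep it cold and dark. Check that the sheath tank is sealed and not overfilled, reseat its connectors, and bleed any air from the sheath filter.

2. Prime twice, check the plate sampler for bubbles or loose fittings, then run cleaner and water for five minutes each.

3. Meanwhile, pass the remaining samples through 35 to 40 µm mesh or a filter plate, and bring them to about 250 µL with buffer containing 2 mM EDTA.

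4. Run beads for two minutes, watching violet and red against time. If they're steady, carry on. If they dip, try tube mode. Steady beads there implicate the plate sampler, while continued dips mean air, pressure or a stubborn blockage, so call the core staff.

5. Try five or six filtered wells at 0.5 to 1 µL/sec with extra mixing, raising the acquisition volume to allow for the dilution.

At 1 µL/sec, 150 µL from each of 50 wells takes over two hours, so warn the next user and run essential samples and controls first. Fixed samples will generally keep until tomorrow in buffer at 4°C in the dark. Tandem dyes can drift, so spread your groups across both sessions and rerun one good sample for comparison.

Many of the jumpy files should be usable. Plot a violet and a red channel against time, keep the stable stretches, and exclude both dips and bursts. Check that marker intensities resemble comparable wells from the first two rows and that enough events remain in your rarest gate. Frequencies should then be fine, but rerun any wells you need for volume-based absolute counts.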